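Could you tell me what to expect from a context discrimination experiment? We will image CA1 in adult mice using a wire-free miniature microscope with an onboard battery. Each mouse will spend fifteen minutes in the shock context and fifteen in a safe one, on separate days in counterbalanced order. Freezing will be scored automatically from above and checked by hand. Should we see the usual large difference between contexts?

Most people would ask whether the first test contaminates the second, but counterbalancing keeps order from masquerading as context.

I would look instead at the fact that your subjects must hold up the instrument while you measure how little they move. If an instrument encourages rest, and rest passes for the response, it can supply apparent responses in any condition. There is most room for this where the true response is rare.

For you, that is the safe context. Extra stillness there would narrow the difference and suggest poor discrimination, and cells active during rest could be labeled freezing cells. With wireless electrophysiology headstages, even adult male mice can settle nose down or head tilted with the device against the floor or wall, probably owing to the load. Freezing can then be impossible to score, by hand as well as by software. The evidence is slight, and I can only suspect that your microscope does the same.

Find out before counting on the usual difference. Give habituated, unconditioned mice full fifteen-minute sessions with and without the complete microscope, and add a camera at floor level. Compare distance traveled, immobility and time spent propping. An acceptable setup should leave head carriage normal and immobility within its day-to-day range. Otherwise, reduce the battery or move to a supported, wired microscope, and test again. If many bouts are still ambiguous, measure discrimination in a separate cohort without microscopes, and compare the imaging data by context without labeling freezing bouts.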